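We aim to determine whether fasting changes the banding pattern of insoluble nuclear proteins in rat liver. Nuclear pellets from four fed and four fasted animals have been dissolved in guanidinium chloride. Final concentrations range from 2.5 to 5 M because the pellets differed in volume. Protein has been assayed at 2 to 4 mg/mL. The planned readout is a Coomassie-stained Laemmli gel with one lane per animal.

A rushed gel could attribute salt distortion to fasting, or lead us to mistake clogged wells for lost samples. Guanidinium precipitates dodecyl sulfate, yet readable lanes are achievable without cleanup, as follows.

1. All extracts will be adjusted to 3 M. A volume V at molarity C will receive V(3 − C)/5 of 8 M stock if below target, or V(C/3 − 1) of water if above. Loads will be matched after dilution.
2. Samples will receive a quarter volume of 5× Laemmli buffer and be boiled and loaded immediately.
3. We will apply 80 V until precipitation in the wells and dye entry into the stacking gel have both occurred.
4. We will then disconnect the power, flush the wells, exchange the gel compartment's buffer, and finish the run before staining.

Only lanes of even width with distinct bands will be compared. Because recovery is not established, well-separated standards with and without guanidinium will test for losses and shifts, and we will report no absolute amounts. Ethanol precipitation is reserved for persistent failures.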